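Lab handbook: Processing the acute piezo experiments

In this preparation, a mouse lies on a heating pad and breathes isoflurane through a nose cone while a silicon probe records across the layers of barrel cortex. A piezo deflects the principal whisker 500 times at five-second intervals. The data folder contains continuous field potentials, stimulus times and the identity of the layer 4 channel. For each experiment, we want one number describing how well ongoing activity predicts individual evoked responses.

Check the animal's condition first. In awake mice, cortical states differ up to about 20 Hz, and a 1–5 Hz synchronization band understates predictability unless it is retuned. These mice are under isoflurane throughout, so use the conventional band, which was developed for anesthetized cortex.

1. Lock away 30% of the trials. A model scored on its own training data looks better than it is.
2. Cut out the first 25 ms of each layer 4 response and subtract its onset voltage. This keeps the starting offset from counting as part of the response.
3. Fit two principal components to the training waveforms. Each response then has just two weights to predict.
4. Average the final 10 ms before onset, and subtract the average from 1000 to 200 ms before onset. This level locates the stimulus within the ongoing fluctuation. Use only causal filters, because others can carry the response backward and inflate the score.
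5. Divide 1–5 Hz power by 1–50 Hz power in the two seconds before onset. This ratio measures how strongly slow activity dominates.
6. Divide each component's training weights into quintiles, and train a support vector machine to classify them from level and ratio. Use the predicted quintile's mean as the weight, so that you can reconstruct a waveform.
7. On the locked trials, compute 1 − (summed squared prediction error / summed squared deviation from the mean response). Zero means that the model does no better than the average waveform.
8. Resample trials to obtain a standard error, and rerun the analysis with responses shuffled across trials. Shuffled data should have no predictive power, so any that remains points to a fault in the pipeline.
9. Enter the score together with the band and the anesthetic, because readers need both to compare experiments.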